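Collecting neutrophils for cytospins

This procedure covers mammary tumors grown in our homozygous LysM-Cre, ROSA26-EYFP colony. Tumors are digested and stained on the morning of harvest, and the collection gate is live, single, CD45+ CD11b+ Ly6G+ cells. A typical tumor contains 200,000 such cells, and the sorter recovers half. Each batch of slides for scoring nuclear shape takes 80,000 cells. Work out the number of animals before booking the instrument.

1. Confirm what defines the gate. Selecting on EYFP can miss roughly four fifths of tumor neutrophils, despite two Cre copies and good labeling in healthy spleen. This gate uses antibodies, so no labeling correction applies.
2. Multiply cell count by recovery, because labeled and unlabeled neutrophils are both collected: 200,000 × 0.5 = 100,000.
3. Book one mouse per batch, since that covers 80,000 cells.
4. Before ever adding EYFP to the gate, measure its frequency among your tumor neutrophils, because laboratories disagree about the shortfall.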